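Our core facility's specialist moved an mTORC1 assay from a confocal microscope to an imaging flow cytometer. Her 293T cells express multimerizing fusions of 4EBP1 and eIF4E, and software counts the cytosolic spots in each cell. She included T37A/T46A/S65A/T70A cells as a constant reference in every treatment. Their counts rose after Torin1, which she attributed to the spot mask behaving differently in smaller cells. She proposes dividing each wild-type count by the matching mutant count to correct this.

Multivalent 4EBP1 reporters can remain responsive to mTORC1 with all four major sites mutated, whichever instrument counts the spots. The rise may well be real binding, and dividing by it would erase part of the drug response. She should drop that correction and leave the mask alone for now.

A better reference has alanine at every serine and threonine of 4EBP1. Converting the RAIP docking motif to alanines also gives constitutive spots, but is less well established.

She should run the new reference beside wild type, her current mutant and binding-defective Y54A/L59A, starting with vehicle or 50 nM Torin1 for about 12 hours. Because 293T cells are relatively insensitive, wild type should guide the final exposure. Within matched fluorescence gates, she should score cells exceeding ten spots, adapting that cutoff to the cytometer's background. The reference qualifies only if both treatments leave it equally high.

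Support comes from one cytosolic design, with mixed findings elsewhere, so she needs this check before blaming either biology or software. Endogenous phospho-S6K and phospho-4EBP1 blots will confirm inhibition.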